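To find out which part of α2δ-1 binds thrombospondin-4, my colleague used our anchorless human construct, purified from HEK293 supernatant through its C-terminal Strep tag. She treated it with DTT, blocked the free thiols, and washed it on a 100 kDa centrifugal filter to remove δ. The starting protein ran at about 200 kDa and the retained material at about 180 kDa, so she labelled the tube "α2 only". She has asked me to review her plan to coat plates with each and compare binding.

The plan depends on δ having left, and the tube probably still contains mostly single-chain α2δ-1. DTT can release δ only where the backbone has already been cut. Secreted, truncated α2δ-1 can be largely uncut and still run about 20 kDa lower after reduction. This unexplained shift looks just like loss of δ. She could therefore credit α2 with binding that needs δ, or blame missing δ for damage done by reduction.

Before coating any plates, she should do the following.

1. Work out the expected loss from her construct. Truncated δ contributes about 11 kDa plus glycans, with a little extra for the tag.

2. Blot the starting protein, reduced and unreduced, for the C-terminal Strep tag, and include the filtered material. Tag in the reduced 180 kDa band means that δ is still part of that chain.

3. Use a gradient gel and keep the dye front on it. Free tagged δ should appear near 25 kDa. In the unfiltered, reduced sample, a faint band there beneath a strong upper band suggests only minor cleavage.

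4. Hold portions of the starting stock overnight at 4 °C with and without 10 mM DTT, omitting the thiol blocker because it adds mass. Desalt and acquire linear-mode MALDI-TOF spectra in sinapinic acid. Nearly equal masses indicate one chain, while a loss matching δ indicates cleavage. She should compare the spectra with each other, because glycans confound comparison with the sequence mass.

5. Confirm that both tests agree. Incomplete reduction can conceal cleavage, so any conflict calls for a repeat with denaturant. Neither test gives an exact cleaved fraction.

Meanwhile, the tube should read "reduced α2δ-1, processing untested". If the main species keeps its tag and mass, this comparison cannot locate the binding site. The untreated stock remains suitable for measuring thrombospondin-4 binding, provided she describes it as mostly uncleaved.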